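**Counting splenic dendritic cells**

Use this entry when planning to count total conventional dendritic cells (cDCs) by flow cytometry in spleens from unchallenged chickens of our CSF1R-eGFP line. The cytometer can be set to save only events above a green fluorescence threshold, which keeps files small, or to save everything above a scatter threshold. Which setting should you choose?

Some splenic cDCs in these chickens give little or no green signal, so a green threshold silently discards them.

1. Stain for FLT3 and XCR1, which identify cDCs independently of the transgene.
2. Choose the scatter threshold, because unsaved events cannot be recovered.
3. Keep all live singlets, since dead cells can stain misleadingly.
4. Gate the FLT3-high XCR1-positive cluster. Insist on high FLT3, as some macrophage-like cells stain weakly.
5. Examine eGFP last, so that it excludes nothing. Report both fractions for each bird, and use their sum as the total.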